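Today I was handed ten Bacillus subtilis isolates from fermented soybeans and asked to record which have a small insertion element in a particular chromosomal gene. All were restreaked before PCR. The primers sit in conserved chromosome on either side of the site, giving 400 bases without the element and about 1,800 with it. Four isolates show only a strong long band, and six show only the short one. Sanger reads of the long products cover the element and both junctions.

My first question is whether these bands could come from something other than the isolates' own DNA. That is a real risk when primers lie inside a gene that an isolate may lack. A noncarrier then offers no competing target, so a trace of community DNA can amplify, read perfectly, and linger through several restreaks. With that design I would want qPCR showing roughly one or more copies per genome, or a genome sequence.

These primers, though, flank the site, and the chromosome gives a product either way. If one of the four lacked the insertion, its own empty site would be abundant and would also amplify more readily, being shorter. I would see a strong 400-base band, and a trace of the long version could not displace it. The other six show that the short product amplifies well.

So I can read the gel as usual, with no extra quantification. I'll record four isolates with the insertion at this site and six without, and attach the gel image and junction reads.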